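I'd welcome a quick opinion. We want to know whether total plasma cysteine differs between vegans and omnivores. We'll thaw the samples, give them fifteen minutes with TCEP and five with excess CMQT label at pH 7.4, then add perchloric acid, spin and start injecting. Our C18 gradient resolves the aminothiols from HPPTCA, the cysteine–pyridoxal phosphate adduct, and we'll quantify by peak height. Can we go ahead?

Most people would worry about cysteine oxidizing to disulfides in storage, but your TCEP reverses that.

More interesting is the unused label that stays in each vial. Where reactants remain together, products can build up along the queue and make late samples look richer than early ones. That does happen in this preparation. After acidification, CMQT slowly labels HPPTCA, probably as its ring opens, and that peak grows for about five hours at room temperature. Anyone measuring it would have to wait.

To affect your comparison, though, the growth would have to reach the peak you quantify. The HPPTCA derivative is a distinct compound that your gradient separates, and the cysteine peak barely changes over those hours. Since cysteine is your only question, spin and inject as planned, with no hold.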